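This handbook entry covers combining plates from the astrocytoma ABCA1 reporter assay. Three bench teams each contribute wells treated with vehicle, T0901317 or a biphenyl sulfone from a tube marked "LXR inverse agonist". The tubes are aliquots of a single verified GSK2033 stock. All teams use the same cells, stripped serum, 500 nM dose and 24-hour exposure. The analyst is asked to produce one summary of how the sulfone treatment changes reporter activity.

1. Combine the three teams' sulfone results as one treatment, named GSK2033. They are repeats of one compound under the same conditions. Pooling becomes unsafe when different ligands are merged because they share a label or scaffold, since relatives such as BE1218 and GSK2033 can move ABCA1 in opposite directions. All these tubes came from one stock, so there are no separate ligands to classify.

2. Express each plate's treated wells relative to its own vehicle wells. This removes differences in overall brightness between plates and shows the direction of the effect.

3. Apply the routine plate acceptance checks, including a clear T0901317 response and normal viability. A failed transfection or loss of cells would distort the summary.

4. Average technical wells within each independent experiment, and record the team as a blocking factor. Wells from one plating are not independent replicates.

5. Report the mean change with its confidence interval, stating the dose, medium and exposure. This describes the observed effect of GSK2033 on this reporter, which is all the summary requires.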